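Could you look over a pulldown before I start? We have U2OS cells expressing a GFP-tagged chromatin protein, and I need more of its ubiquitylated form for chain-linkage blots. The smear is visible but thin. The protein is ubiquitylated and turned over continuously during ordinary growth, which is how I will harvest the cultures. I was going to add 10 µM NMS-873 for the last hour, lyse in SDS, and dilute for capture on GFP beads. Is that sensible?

Yes, go ahead. Pretreatment with p97 or proteasome inhibitors can backfire when a later stimulus demands a burst of ubiquitylation, probably because free ubiquitin has run low. Your protein is modified continuously, so there is no burst to miss, and blocking removal is the usual way to enrich its conjugates.

Treat for the hour alongside vehicle, lyse as planned, and include nuclease digestion. Divide the ubiquitin signal by recovered GFP-tagged protein. Experience with these drugs differs between labs, so confirm that the ratio rises over vehicle, then proceed to your linkage blots.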